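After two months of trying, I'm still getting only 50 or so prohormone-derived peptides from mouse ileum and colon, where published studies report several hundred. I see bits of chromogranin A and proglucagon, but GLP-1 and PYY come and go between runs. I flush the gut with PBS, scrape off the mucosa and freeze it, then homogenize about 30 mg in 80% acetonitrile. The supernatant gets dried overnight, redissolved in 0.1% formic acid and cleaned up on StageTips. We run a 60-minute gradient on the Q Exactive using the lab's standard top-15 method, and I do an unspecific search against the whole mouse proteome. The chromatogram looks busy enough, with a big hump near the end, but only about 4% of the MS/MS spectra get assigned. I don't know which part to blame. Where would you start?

I'd start with sample preparation. The late hump and low assignment rate suggest that lipids or proteins are swamping poorly recovered hormones. In order of priority:

1. Change the extraction, since direct 80% acetonitrile dissolves lipids and can leave larger peptides in the pellet. Homogenize in 250 µL of 6 M guanidine hydrochloride, add four volumes of 80% acetonitrile and spin. Keep the lower aqueous phase, evaporate residual acetonitrile, acidify and desalt on HLB, as StageTips overload easily.
2. Limit proteolysis. Skip scraping, rinse ice-cold and freeze whole segments within two minutes.
3. Stop drying overnight, which loses sticky peptides. Concentrate to near dryness in low-binding tubes.
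4. Adapt the method to include charges 2 to 7, with about 110 ms injection time and 35,000 MS/MS resolution.
5. Search a secreted protein database, allowing 65 residues, C-terminal amidation, pyroglutamate and methionine oxidation. PYY and most mouse GLP-1 are amidated.

Before using more mice, rerun that search on an existing file and inspect the hump. Singly charged ions at m/z 700 to 900 suggest lipids, 44 Da ladders PEG, and highly charged envelopes proteins. Ragged peptide ends suggest proteolysis, while GLP-1 precursors present but unfragmented implicate acquisition.

Next time, spike heavy GLP-1 into paired samples before and after preparation to measure recovery. If that's good but coverage stays low, try a 120-minute gradient, with PRM for GLP-1 and PYY.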